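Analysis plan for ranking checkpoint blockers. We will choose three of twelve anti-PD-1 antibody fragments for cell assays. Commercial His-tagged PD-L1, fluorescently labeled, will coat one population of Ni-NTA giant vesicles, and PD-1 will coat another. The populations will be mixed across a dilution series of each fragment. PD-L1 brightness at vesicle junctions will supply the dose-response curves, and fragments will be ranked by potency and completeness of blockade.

Curves will not be fitted to pooled junctions. PD-L1 anchored this way joins vesicles and accumulates between them without PD-1, so even a perfect PD-1 blocker could appear to leave residual binding.

Before dosing, we will image PD-L1 vesicles alone with a lipid dye, alongside CD58 alone (negative) and mixed CD2 and CD58 vesicles (positive). Enrichment is contact intensity divided by the summed free-membrane intensities of both vesicles, with 1 representing overlap. PD-L1 values above both CD58 alone and the lipid dye establish self-binding in our batch. This check will use the working loading, which would matter especially if the effect comes from weak interactions cooperating among packed, aligned molecules.

PD-1 vesicles will carry their own dye. Given self-binding, only junctions between one PD-L1 vesicle and one marked PD-1 vesicle will enter the fits. Parallel wells with marked, receptor-free partners will define the level expected for complete blockade.

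We will accept the batch and rank the fragments if untreated PD-1 junctions clearly exceed that receptor-free level.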